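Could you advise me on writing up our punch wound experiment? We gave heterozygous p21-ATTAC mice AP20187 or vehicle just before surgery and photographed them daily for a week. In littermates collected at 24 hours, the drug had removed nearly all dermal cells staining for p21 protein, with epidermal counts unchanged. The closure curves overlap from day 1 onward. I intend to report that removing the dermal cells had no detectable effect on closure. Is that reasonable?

Yes, go ahead. A null result calls for homozygotes when a single transgene copy may have left the cells alive. Late dosing can also mislead, since stored mRNA supplies p21 within hours. You dosed at wounding, and your staining shows that the dermal cells were gone early, so neither concern applies. Normalize areas to day 0, compare days 1–3 with the mouse as the unit, and present the depletion counts alongside. Limit the claim to dermal cells. Findings elsewhere are mixed, so check how large a delay your confidence interval still allows.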